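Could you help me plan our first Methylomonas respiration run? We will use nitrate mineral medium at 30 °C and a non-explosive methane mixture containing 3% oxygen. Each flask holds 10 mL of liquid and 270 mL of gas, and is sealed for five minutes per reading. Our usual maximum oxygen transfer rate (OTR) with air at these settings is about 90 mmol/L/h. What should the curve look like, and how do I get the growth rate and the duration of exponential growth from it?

Begin by sketching a broad shoulder that takes hours to reach its plateau. If you wait for the sharp corner familiar from air, you will date the end of exponential growth hours too late. Transfer follows OTR = kLa × (C* − C), where kLa is the transfer coefficient and C is dissolved oxygen. The saturation value C* falls with headspace oxygen, both during closures and as respiration increases.

Then work through these steps.

1. Scale the ceiling to your feed: 90 × 3/21 is about 13 mmol/L/h. Expect to level off a little below that.

2. Estimate the fraction lost per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). In moles, litres, hours, bar and kelvin, this is 0.013 × 0.010 × (5/60) × 0.08314 × 303 / (0.03 × 0.27), or roughly 3%. Inspect the raw trace for drift across cycles too. A small dip does not promise a sharp corner.

3. Plot ln(OTR) against time and fit only the straight section. Its slope is your growth rate, and its end marks the end of exponential growth. Including the shoulder lowers the estimate.

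4. Run 5 and 20 mL fills alongside. Under transfer limitation, larger fills slow sooner and plateau lower. Methane is unlikely to be limiting if its uptake stays well below its own transfer capacity.

5. Follow the molar gas ratios if you can. As oxygen becomes limiting, oxygen consumed per methane should move from roughly 1.5 towards 2, and carbon dioxide produced per methane from about a half to nearly one.

6. Vary nitrate at a fixed fill and see whether the bend moves, because nitrate exhaustion can mimic both the slowing and the ratio changes.

These expectations rest on little evidence, so let your own curves set the timings. Depletion is a likely cause of the rounding, but your strain's oxygen affinity may also matter.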